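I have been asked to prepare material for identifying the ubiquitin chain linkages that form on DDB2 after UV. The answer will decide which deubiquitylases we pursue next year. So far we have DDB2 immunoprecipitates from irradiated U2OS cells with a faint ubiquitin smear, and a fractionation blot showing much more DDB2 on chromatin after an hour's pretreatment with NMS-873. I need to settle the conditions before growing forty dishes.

Ordinarily I would pretreat to trap conjugates, but that could erase the chains I need. Like proteasome blockade, p97 inhibition can strongly suppress induced ubiquitylation, probably by draining free ubiquitin beforehand. Our stronger chromatin band could therefore be poorly modified DDB2.

I'll plan on drug-free cells, lysed under denaturing conditions 15 minutes after UV, with nuclease digestion. Since laboratories report mixed results, I'll first pilot vehicle against pretreatment, each with and without UV. Whichever gives the larger UV-induced gain in ubiquitin per recovered DDB2 gets the forty dishes.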